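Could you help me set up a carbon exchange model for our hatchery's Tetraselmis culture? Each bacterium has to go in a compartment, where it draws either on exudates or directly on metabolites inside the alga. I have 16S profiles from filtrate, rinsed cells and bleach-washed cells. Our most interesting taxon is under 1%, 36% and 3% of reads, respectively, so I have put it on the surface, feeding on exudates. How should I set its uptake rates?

Settle the compartment before fitting rates. Bacteria that inhabit algal cells can drop that steeply too, possibly because bleach reaches their DNA or because many are in an extracellular phase. Neither explanation is well tested, and surface attachment remains possible.

Describe your taxon as closely associated with its location unresolved, quoting 36% and 3%. Run the model with it inside, outside and in both places, and flag predictions that differ. Choose among these versions after taxon-specific fluorescence in situ hybridization, with an antisense control and orthogonal confocal views through many cells.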